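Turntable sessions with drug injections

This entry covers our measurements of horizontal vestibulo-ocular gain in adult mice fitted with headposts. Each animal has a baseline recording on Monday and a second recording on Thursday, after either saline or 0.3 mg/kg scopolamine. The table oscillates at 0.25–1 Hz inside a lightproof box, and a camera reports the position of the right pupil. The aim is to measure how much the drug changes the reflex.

Video tracking needs a small pupil, and pupil size is set by a muscarinic sphincter opposing an adrenergic dilator. Scopolamine blocks pilocarpine's target on the sphincter, so the dilator must be weakened too.

1. Use brimonidine 0.2%/timolol 0.5% together with pilocarpine, because brimonidine cuts noradrenaline release.
2. Treat every mouse on both days, so that the drops are not confounded with the injection.
3. Try 1–2 μL of brimonidine/timolol at injection and 1–2 μL of 1–2% pilocarpine five minutes afterwards. Blot each excess to limit absorption.
4. Pilot this in darkness under scopolamine to find the lowest effective dose. The schedule is unvalidated, and the benefit is known only from reported experience.
5. Wait about 15 minutes after pilocarpine, and finish by 90 minutes after injection. Match times between groups, since gain can decline with retesting.
6. Correct calibration for logged pupil diameter, which may still differ.
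7. Monitor alertness and temperature, and check saline mice against pilocarpine alone, because brimonidine can sedate and timolol can slow the heart.
8. Retain cleanly tracked low gains, as scopolamine can roughly halve the reflex.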